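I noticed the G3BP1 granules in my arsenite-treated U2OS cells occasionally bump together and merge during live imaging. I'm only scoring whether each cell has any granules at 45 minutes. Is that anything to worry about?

No, that's normal. Stress granules behave like liquid droplets, and G3BP1 granules in arsenite-treated U2OS cells routinely touch, fuse and round up, so they tend to become fewer and larger over time. Fusion changes their number and size, but a cell with granules is still positive after they merge, so your readout is unaffected.

Carry on scoring at 45 minutes. With the usual 0.5 mM sodium arsenite, the great majority of cells should be positive by then, and untreated cells should have few or none. Keep the same definition of a granule across conditions, and score around 100 cells or more per condition in each of three independent experiments, ideally blinded. If imaging all your wells takes more than a few minutes, stagger the arsenite additions so that each is read at the same treatment time.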